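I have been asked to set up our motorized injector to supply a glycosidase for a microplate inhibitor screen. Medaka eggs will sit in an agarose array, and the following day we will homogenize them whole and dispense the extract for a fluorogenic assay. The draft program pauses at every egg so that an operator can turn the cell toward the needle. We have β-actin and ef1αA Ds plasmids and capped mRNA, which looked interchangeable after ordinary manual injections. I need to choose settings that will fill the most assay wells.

First I should aim the needle at the yolk and load the ef1αA plasmid. Together, those choices should give around three and a half times the activity I would get by hitting the cell.

The draft program assumes that the DNA has to reach the embryo, which it does poorly from medaka yolk. But our homogenizer takes everything, so enzyme made outside the embryo is useful too. Nor can I treat the constructs as interchangeable. Their tie holds only in the cytoplasm. In yolk, mRNA improves little and β-actin slips, leaving it about fivefold behind ef1αA.

I will fill the needle with plasmid at 10 ng/µL and Ac transposase mRNA at 100 ng/µL. Going to 20 ng/µL would only cost eggs, and I cannot say what dropping Ac would do. I will use a luciferase-EGFP fusion, provided it leaves the glycosidase working and does not disturb our readout.

The turning pause can go. One-cell eggs can lie however they land, as long as the tip enters the yolk and delivers a calibrated 2–4 nL. I expect to lose about a third, somewhat more than usual, so I will load 25% extra. Even counting deaths, each injected egg should supply about triple the enzyme.

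The arrays then go to 28°C for one day. Waiting longer loses activity. Almost every survivor should have a green yolk, and I will homogenize those intact, initially 40 in 50 µL of buffer, then spin and read the supernatant against uninjected extract.

Support for all this is narrow, covering a single reporter and strain, so I will pilot each construct at both sites before fixing the program. Counting green eggs will not separate them. My score will be lysate activity per positive egg × survival fraction × positive fraction. I will save the old program for people making lines or labeling embryonic tissues.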